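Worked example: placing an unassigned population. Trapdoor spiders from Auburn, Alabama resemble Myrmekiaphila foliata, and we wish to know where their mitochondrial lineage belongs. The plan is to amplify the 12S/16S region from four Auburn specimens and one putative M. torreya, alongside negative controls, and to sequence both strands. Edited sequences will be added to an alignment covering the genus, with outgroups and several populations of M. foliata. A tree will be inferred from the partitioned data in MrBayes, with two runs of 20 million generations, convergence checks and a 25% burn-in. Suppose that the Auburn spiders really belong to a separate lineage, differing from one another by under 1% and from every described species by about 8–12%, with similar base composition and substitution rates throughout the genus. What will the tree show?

The four Auburn sequences differ by under 1%, yet lie 8–12% from every described species. Over several hundred aligned bases or more, that means a handful of differences within the group and dozens separating it from any other, many of them shared by all four spiders.

Might another tree-building method place them differently? Methods tend to disagree when the signal is weak, or when unequal rates or base composition draw unrelated lineages together. Here the signal is strong and both rates and composition are similar, so maximum likelihood or parsimony should recover the same group. Short, deeper branches may be less well resolved, and these distances do not tell us which species is its closest relative.

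The tree will show the four Auburn spiders as a tight clade, with a posterior probability at or near 1, on a distinct branch within Myrmekiaphila. They will fall outside the cluster of M. foliata populations and apart from M. torreya, forming a separate mitochondrial lineage despite their resemblance to M. foliata.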